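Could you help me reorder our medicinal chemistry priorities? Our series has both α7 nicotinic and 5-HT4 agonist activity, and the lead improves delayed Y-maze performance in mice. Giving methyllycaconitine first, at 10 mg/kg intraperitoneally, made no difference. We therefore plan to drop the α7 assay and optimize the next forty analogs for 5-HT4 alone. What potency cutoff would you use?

Dropping that assay now could remove the very activity that improves memory. Your antagonist penetrates the brain so weakly that over 80% of α7 receptors may have stayed available, leaving the mechanism unresolved.

Keep both assays and rerun the maze with a blocker selected on brain occupancy. Try NS-6740, which can take up nearly all the sites at 10 mg/kg subcutaneously, after checking that it spares 5-HT4 and baseline performance. Reports vary, so verify occupancy with ex vivo binding at your pretreatment interval. Set cutoffs once you know whether the benefit survives.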